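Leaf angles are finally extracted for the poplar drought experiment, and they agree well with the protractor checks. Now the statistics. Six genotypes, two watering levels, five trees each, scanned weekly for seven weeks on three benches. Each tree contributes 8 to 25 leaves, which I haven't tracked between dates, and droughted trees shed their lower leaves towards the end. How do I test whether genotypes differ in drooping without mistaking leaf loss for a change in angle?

Compare leaves from a part of the shoot that stays on in both treatments, and test the genotype by watering by week interaction in a mixed model. Lower leaves often hang differently, so losing them shifts a whole-tree mean even if nothing moves.

- Choose a stem zone above the shedding, ideally defined by nodes counted from the base, including scars. The top five expanded leaves are a simpler alternative, but watered trees will keep replacing theirs with younger ones.
- Take the median angle per tree per week, since your replicates are the 60 trees. Use a scale that distinguishes upward from downward tilt.
- In R's nlme, fit `angle ~ genotype * water * week + bench`, with week as a factor, a random tree intercept and AR(1) errors. If watering was assigned by whole bench, its effect is poorly replicated.
- With five trees per group, plan one main contrast: whether the drought minus control change from baseline differs among genotypes. Report confidence intervals.
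- Analyse leaf loss separately, since a genotype that sheds its wilted leaves can look resistant to drooping.

To check, rerun using only the weeks before shedding. Also remove the positions later shed from your first scans, which shows how much apparent change loss alone produces. If the conclusions disagree, rely on the weeks before shedding, or match leaves across scans by insertion height and compass direction.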